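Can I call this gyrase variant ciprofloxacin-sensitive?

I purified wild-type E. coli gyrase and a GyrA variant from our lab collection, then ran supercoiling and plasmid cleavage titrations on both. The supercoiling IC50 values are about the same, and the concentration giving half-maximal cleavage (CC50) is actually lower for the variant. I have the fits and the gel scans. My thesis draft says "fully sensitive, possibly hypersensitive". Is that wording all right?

Best answer: That wording could label a resistant enzyme sensitive. CC50 is relative to each enzyme's own maximum, so it can fall while cleavage collapses, and ciprofloxacin can inhibit supercoiling while trapping few complexes.

Return to your scans. With enzyme and DNA matched and drug-free activity comparable, express linear plasmid as a percentage of input. Subtract each enzyme's no-drug value from its saturating plateau, then divide the variant's result by the wild type's. Write "sensitive" only if that height is preserved across replicates too. A severalfold drop supports resistance despite your lower CC50.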